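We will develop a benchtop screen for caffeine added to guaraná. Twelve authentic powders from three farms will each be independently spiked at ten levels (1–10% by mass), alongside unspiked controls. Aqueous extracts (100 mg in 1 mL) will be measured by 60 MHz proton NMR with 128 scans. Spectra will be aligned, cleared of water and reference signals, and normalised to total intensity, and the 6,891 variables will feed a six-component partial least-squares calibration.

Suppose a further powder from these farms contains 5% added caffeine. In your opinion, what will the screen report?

With 6,891 variables and about 132 spectra, it is fair to ask whether six components could fit noise. That would matter if caffeine were a faint feature, but a 5% addition gives about 5 mg/mL, or 26 mM. Its three methyl singlets will stand far above the noise after 128 scans, and spiking will be a dominant source of spectral variation. The first components should capture it. Later ones may flatter the fitted error a little, but are unlikely to move a mid-range prediction much.

The main difference between your new powder and the calibrants is its own composition. Natural and added caffeine give identical signals, and guaraná naturally contains several percent, so any departure from the native level the model expects will partly read as an addition or a deficit. To hide a 5% spike, however, the powder would have to lack essentially all its natural caffeine. Your twelve powders sample the same farms, and a mismatch of roughly a percentage point or less is more plausible.

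Extraction and normalisation should carry over well. Even the highest standard gives only around 14 mg/mL of total caffeine, below its room-temperature solubility of about 20 mg/mL. Losses to tannins and the curvature introduced by normalisation affect standards and sample similarly.

I expect the screen to flag the powder clearly and report close to 5% added caffeine, roughly 4–6%. To put an error on that figure, cross-validate by leaving out each powder with all its spiked versions, which captures the variation a new powder brings.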